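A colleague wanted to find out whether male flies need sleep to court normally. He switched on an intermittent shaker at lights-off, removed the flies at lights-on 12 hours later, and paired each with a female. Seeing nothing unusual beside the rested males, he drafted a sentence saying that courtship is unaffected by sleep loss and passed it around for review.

That sentence mistakes one schedule's outcome for a general rule. Morning courtship largely survives shaking from lights-off (ZT12) to lights-on (ZT0), yet falls after ZT16-ZT4 and drops severely after 16 hours. He should repeat the experiment over ZT12-ZT4 at 15 seconds per minute. To check for mechanical stress, he should also run ZT20-ZT4 at 30 seconds per minute, which matches total shaking and end time. Both groups should be tested beside undisturbed males 30 minutes later. Much better courtship after the shorter window would implicate prolonged sleep loss.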